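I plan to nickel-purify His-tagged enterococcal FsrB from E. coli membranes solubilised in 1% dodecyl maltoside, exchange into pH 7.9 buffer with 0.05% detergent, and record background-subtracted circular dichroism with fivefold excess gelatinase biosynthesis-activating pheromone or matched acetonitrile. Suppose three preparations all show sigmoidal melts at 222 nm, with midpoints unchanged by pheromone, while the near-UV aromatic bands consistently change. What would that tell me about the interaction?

The obvious reading is that the pheromone interacts with FsrB and changes the surroundings of aromatic side chains without measurably altering thermal stability. Near-UV CD reports on the local packing of those residues, while the 222 nm melt mainly follows loss of helix, so one can change without the other.

That reading would fail if expression in E. coli and detergent extraction had left you with unfolded protein. However, an unfolded chain would give a weak or gradually drifting signal on heating. A sigmoidal transition in all three preparations means that there is secondary structure to lose and that it is lost cooperatively. Dodecyl maltoside is also a mild detergent, and 0.05% is roughly five times its critical micelle concentration, enough to maintain micelles around the protein. Unfolding is therefore not a credible explanation here.

The straightforward interpretation holds. With the solvent matched and the free pheromone's spectrum included in the subtracted background, the reproducible near-UV difference is evidence of binding to folded FsrB, accompanied by a change in aromatic environment. The residues involved could belong to FsrB, to the pheromone, which has its own tryptophan and phenylalanine, or to both. The unchanged midpoints mean that binding gives no detectable net stabilisation of the helical structure under these conditions, which is quite compatible with a local rearrangement. A single fivefold excess establishes the interaction, although it does not give its affinity or stoichiometry.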